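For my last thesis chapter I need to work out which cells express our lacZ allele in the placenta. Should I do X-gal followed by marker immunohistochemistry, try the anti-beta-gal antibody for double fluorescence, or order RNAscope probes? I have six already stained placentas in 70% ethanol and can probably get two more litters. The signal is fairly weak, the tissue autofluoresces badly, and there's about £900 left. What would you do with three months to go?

I'd do X-gal followed by chromogenic marker immunohistochemistry. The enzyme reaction builds up weak signal, and brightfield avoids your autofluorescence. Anti-beta-gal is usually less sensitive, and RNAscope could swallow the whole budget.

- Set up matings now, keeping wild-type littermates as controls for endogenous activity.
- This week, photograph two stained placentas and paraffin-embed them without xylene, which can dissolve weak blue. Tell your histology service explicitly. Use 80%, 95% and three changes of 100% ethanol, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each (placentas may need longer). Cut at 7 µm, dewax and mount without xylene too, and check whether the stain survived and reached the centre.
- Photograph before antigen retrieval, then develop DAB lightly so it doesn't mask the blue. Try pan-cytokeratin for trophoblast and CD31 for fetal endothelium, one per section, using borrowed rabbit antibodies if possible. Block peroxidase with 3% hydrogen peroxide and use polymer detection, since placenta contains endogenous biotin.
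- Halve the new placentas, fix in cold 2% PFA for one to two hours, cryoprotect and cut at 10 µm. Stain sections overnight at 37°C, pH 7.5 to 8, before immunostaining.

Position and morphology will identify many cells, and PAS on an adjacent section cheaply picks out glycogen cells.

Fix one half from each new placenta in formalin for 24 hours as insurance. If the blue is unconvincing by week five, use those for chromogenic RNAscope, ideally buying only the lacZ probe and sharing a neighbour's kit.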